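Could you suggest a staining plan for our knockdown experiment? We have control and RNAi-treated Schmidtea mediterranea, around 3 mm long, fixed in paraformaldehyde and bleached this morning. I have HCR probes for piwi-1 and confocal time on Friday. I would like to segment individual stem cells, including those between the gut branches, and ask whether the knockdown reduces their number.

Before adding probes, put the worms in DEEP-Clear S1 for half an hour at 37°C, even though their pigment is gone. It makes buried cells much brighter and more evenly labeled. Skip proteinase K, which mostly aids penetration and contributes nothing after S1. Hybridize at 37°C, but do all four 30-minute probe washes near 23°C for about three times the signal of warm washes. Confirm specificity with irradiated and no-probe worms. Mount in ProLong Glass, never Scale S4, which eliminates the fluorescence. Check your deepest automated counts by eye.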